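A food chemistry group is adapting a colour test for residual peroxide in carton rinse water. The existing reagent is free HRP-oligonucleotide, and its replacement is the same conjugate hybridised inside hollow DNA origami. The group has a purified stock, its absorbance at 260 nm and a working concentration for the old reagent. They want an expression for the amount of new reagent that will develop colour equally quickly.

The new reagent is counted by its DNA, although only its enzyme makes colour. Let C be the origami concentration, n the mean number of enzymes per particle and k their turnover under the assay conditions. The initial rate is v = Cnk. Free conjugate at concentration E gives v₀ = Ek₀.

Dividing the rates per mole gives r = (v/C)/(v₀/E) = nk/k₀. Equal rates therefore require C = E/r. Mole-for-mole substitution assumes r = 1, which absorbance cannot establish. Since r already contains n, apply no further occupancy correction.

For open tubes at pH 5, r can be around 0.2 with o-phenylenediamine and smaller with TMB, which could reflect empty tubes, slower enzymes or both. In well-loaded closed cages, k/k₀ can approach ten with ABTS at pH 7.5. Outcomes differ among laboratories for reasons still untested, so borrow neither value.

Instead, measure blank-corrected initial slopes at 0.1 to 40 times E, alongside free conjugate, with matching substrate, buffer and peroxide-spiked rinse water. Calculate r within the linear range across independent loadings, and use E/r.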